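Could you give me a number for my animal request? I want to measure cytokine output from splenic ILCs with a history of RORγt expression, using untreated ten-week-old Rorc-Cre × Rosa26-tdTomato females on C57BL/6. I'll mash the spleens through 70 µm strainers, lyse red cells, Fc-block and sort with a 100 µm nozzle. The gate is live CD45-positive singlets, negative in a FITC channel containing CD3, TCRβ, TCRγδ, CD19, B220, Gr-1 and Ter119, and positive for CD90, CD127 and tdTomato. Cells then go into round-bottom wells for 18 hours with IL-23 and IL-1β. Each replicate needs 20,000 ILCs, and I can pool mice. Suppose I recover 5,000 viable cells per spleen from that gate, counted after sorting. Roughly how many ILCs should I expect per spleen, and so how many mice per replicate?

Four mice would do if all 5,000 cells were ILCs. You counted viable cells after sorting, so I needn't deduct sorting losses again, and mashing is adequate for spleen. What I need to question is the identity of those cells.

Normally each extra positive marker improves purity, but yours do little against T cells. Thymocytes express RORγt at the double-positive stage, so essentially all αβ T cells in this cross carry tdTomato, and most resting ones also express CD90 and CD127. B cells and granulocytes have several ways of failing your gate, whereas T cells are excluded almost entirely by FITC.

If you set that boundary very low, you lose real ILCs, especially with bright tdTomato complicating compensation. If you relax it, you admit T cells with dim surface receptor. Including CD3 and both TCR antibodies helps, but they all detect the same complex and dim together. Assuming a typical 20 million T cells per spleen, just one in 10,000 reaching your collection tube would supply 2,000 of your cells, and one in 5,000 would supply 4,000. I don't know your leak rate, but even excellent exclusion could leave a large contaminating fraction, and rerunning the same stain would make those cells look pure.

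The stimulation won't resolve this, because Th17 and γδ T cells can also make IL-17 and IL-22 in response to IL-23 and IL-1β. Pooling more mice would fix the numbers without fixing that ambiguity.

Removing the ambiguity takes a marker that stays bright when the receptor dims. CD5 does that on mouse T cells and is largely absent from mouse ILCs, so give it its own bright channel and exclude the positives when sorting.

How much of your yield will that remove? My leak rates were only illustrations, and nothing in your protocol lets me calculate the real one. Here I have to rely on what has been found experimentally with Rorc fate mapping, which is that apparent T cells can be the majority of a splenic ILC gate, up to about four-fifths, even after CD3 and TCRβ exclusion. Expect probably half or fewer of your 5,000 cells to be ILCs, roughly 1,000 to 2,500 per spleen. At those yields, 20,000 cells need between eight and twenty mice.

Put twenty mice per replicate on the request, so that a yield at the bottom of the range still fills a well. I'm fairly confident that four would fall well short, but the evidence for the exact fraction is narrow and your panel may differ. Count the viable CD5-negative cells recovered from two or three pilot spleens, and reduce the pool if that count allows it.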